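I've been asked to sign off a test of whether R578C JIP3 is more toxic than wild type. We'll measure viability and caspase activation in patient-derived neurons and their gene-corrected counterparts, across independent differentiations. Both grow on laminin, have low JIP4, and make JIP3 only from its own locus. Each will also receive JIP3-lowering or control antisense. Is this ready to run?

Any comparison like this relies on wild type being harmless, and a relative with the same function can undermine that. In JIP4-rich HeLa cells, transfected wild-type JIP3 kills and obscures the variant's effect, probably because together they provide too much activity.

For that to happen, extra JIP3 has to be loaded onto plentiful JIP4. Our corrected neurons will have only their native JIP3, and little JIP4. Variant toxicity is visible in patient neurons without depleting the paralog.

I'll approve the plan as written. We'll compare patient with corrected cells, and take excess death that is relieved by lowering JIP3 as support for a toxic gain of function.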